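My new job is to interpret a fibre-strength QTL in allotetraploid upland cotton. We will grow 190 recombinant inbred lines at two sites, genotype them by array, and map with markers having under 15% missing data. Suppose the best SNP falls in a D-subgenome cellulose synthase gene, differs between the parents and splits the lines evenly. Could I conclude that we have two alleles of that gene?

I would be inferring that a sequence exists from a probe with two similar places to bind. Take one away, and the other may supply a convincing call. Probes unable to make that substitution return blanks, and look like rubbish.

Here the A copy could provide my second "allele", while the 15% cutoff would erase evidence of a missing D segment. I might chase amino acid changes when many genes are absent. Oilseed rape can show evenly segregating SNPs within a parental loss, probably through homoeologue binding. For cotton I need to check.

I could claim linkage, then, but not presence in both parents. First I'll put the unfiltered markers in physical order and seek adjacent blanks shared by one parent and the same half of the lines. Then I'll Sanger sequence a parental amplicon common to A and D, spanning bases that distinguish them. Double peaks in both parents would justify comparing alleles, while A-only peaks in one would suggest loss.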